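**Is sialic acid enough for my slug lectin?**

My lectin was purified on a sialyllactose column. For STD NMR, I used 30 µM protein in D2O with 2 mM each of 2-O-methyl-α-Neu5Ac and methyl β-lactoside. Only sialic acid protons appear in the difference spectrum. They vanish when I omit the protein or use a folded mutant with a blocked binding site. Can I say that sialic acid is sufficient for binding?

The natural first move is to take the sugar that gives signals as the ligand, and here that is correct.

That reading becomes risky when sialic acid is the end of a longer glycan. An attached galactose can then make necessary contacts through hydroxyls or near overlapped protons without giving any assignable signal. You would need the monosaccharide glycoside and a linkage isomer to sort that out.

Your tube, however, contained sialic acid as its own methyl glycoside. The lactoside is a separate molecule, so there is no attached neighbour whose contribution could be hidden. Your controls also support binding at the intended site.

Go ahead with the ordinary analysis. For each resolved proton, subtract the on-resonance intensity from the off-resonance intensity and divide by the latter. Scale the values to the strongest response, and list overlapping protons as undetermined. Then report that α-linked sialic acid is sufficient for detectable binding at 2 mM. You would need a titration only if you also wanted to say how tightly it binds.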